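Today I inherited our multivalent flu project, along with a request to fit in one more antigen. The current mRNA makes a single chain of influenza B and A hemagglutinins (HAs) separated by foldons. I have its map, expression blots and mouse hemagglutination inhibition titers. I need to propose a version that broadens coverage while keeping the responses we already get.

My first decision is who gets the front of the chain. B HA does, straight after the signal peptide, and the newcomer goes on the C-terminal end. I can reuse the foldon junction, but I cannot count on it, or on longer linkers, to protect B from an upstream domain. B titers could fall and take the adjacent HA's down too.

This rests on sparse mouse evidence, so I'll check for intact secretion, immunize beside the current version, and compare geometric mean titers for every strain, with confidence intervals on the ratios.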